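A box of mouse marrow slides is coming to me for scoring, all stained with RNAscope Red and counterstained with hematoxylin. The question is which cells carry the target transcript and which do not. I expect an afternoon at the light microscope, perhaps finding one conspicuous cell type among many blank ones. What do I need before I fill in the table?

Those blank cells need a second look. Marrow Tgfb1 is known to appear mostly confined to megakaryocytes in brightfield even though the same red stain, viewed in fluorescence, shows signal in most cells. My target could be similarly underestimated.

I'll request matched negative-probe sections, along with a positive control for RNA preservation. Then I'll photograph each field in brightfield for cell identity and through a TRITC/Cy3 filter for dots, keeping settings identical for the negative probe. I'll write "not detected" only where the RNA is preserved and fluorescence fails to exceed that background.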